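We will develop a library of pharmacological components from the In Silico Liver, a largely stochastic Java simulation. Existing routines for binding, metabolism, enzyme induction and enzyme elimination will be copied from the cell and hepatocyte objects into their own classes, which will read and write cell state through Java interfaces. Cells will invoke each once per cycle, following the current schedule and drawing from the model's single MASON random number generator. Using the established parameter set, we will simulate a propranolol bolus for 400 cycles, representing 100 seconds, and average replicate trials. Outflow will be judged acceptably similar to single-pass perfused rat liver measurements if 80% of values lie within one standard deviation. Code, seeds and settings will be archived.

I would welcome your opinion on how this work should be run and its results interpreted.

Let's start with what changes. We are moving four routines behind interfaces while keeping their logic, schedule and parameters, so the simulated liver should behave as before.

One thing we could disturb is the random number stream. With a single generator, an extra draw or a different iteration order changes everything downstream. That alone would only give us another sample of the same process, with little effect on the average. To shift the curve we would need a real logic change, such as metabolism reading stale binding state. Copied routines on the existing schedule make that unlikely, and we can check cheaply by running old and new code with identical seeds. Provided the original repeats exactly, they should match cycle by cycle.

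We should also ask how much the outflow tests. A 100-second bolus mainly reflects transit, binding and clearance, and real enzyme induction takes hours. Even a sizeable error in the induction or elimination routine might stay inside the band. That limits what we claim for those components, so we should compare enzyme counts too, including a run that makes both routines fire.

So we can go ahead, fixing beforehand the comparison times and using the standard deviation of the rat measurements. If the established parameters met the 80% criterion before, we expect them to meet it again, and a failure should send us first to the copied code. A pass shows that the modular model retains acceptable similarity for propranolol outflow. Reusability we would demonstrate separately, by running the components in another model.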